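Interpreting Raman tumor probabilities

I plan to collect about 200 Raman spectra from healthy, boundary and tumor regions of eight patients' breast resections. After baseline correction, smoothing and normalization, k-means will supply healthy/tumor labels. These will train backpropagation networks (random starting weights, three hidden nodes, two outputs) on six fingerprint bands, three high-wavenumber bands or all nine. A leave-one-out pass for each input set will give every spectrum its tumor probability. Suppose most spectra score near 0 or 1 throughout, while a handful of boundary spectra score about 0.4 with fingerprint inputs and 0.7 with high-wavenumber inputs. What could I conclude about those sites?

Let's follow one boundary site. The laser samples a volume that may contain fat, stroma and tumor. Fat scatters strongly, and normalization discards absolute intensity, so we mostly retain a lipid-to-protein balance. Both spectral regions report that balance, with somewhat different weightings.

Next, k-means forces the spectrum into one of two groups, and its intermediate character disappears from the label. The network learns to reproduce those labels, with no information about histology or tumor fraction. An output of 0.7 therefore means neither 70% tumor nor a calibrated 70% chance of cancer.

Now we leave our spectrum out and train. Most remaining points sit at the two extremes, where almost any fitted network gives 0 or 1. Only a handful constrain the transition, so different starting weights can fit equally well while placing that transition differently. How much movement do we need? On a logistic output, 0.4 to 0.7 is about 1.25 logit units, against roughly nine between 0.01 and 0.99. A shift of about a seventh of that span is enough. Retraining could plausibly supply that, as could changing from six inputs to three. The stable extremes offer no reassurance because their outputs are saturated, and leave-one-out gives each spectrum only one random start per input set.

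We can conclude that these sites are spectrally ambiguous, plausibly mixed tissue. We cannot conclude that high-wavenumber bands detect tumor or early changes that fingerprint bands miss. We would repeat each pass with roughly 50 seeds and compare each site's score distributions. Broad overlap would make the original gap unremarkable training variation. A persistent gap would show that the input sets place those sites differently, and we would then need the spectra themselves and registered histology to learn whether the cause is tumor, collagen or fat.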